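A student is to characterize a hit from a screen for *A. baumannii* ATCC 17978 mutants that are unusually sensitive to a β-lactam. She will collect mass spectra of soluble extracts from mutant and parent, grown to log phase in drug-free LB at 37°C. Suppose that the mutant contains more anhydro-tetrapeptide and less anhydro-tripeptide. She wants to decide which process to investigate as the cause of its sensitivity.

**1. Can she build her explanation on a defect in fragment recycling?**

She cannot do so yet. Losing the cytoplasmic L,D-carboxypeptidase ElsL does leave imported tetrapeptide untrimmed. However, the same fragment pattern follows loss of the periplasmic L,D-transpeptidase LdtAb, for which the likeliest explanation is that the wall being broken down has no tripeptide stems. Relying on those two peaks could send her after the wrong reaction in the wrong compartment.

**2. Which measurement should come first?**

She should search both strains' spectra for UDP-MurNAc-tetrapeptide and UDP-MurNAc-pentapeptide. Without ElsL, the first is plentiful and the second declines. In the parent, or with only LdtAb missing, the first is undetectable. The pentapeptide shows that her method can see precursors, so a run lacking both settles nothing.

**3. How should she act on each outcome?**

If the tetrapeptide precursor accumulates, she should delete the permease gene *ampG* in her mutant and compare it with a strain lacking only *ampG*. With import blocked, ElsL loss makes no difference to anhydro-tetrapeptide in cells or supernatant, and the tetrapeptide precursor sinks below the pentapeptide. How a transpeptidase mutant would behave here remains open, so this cannot be her only test. She should also assay the purified protein for carboxypeptidase activity.

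If the precursor is absent, she should purify sacculi from overnight cultures of both strains, digest them with muramidase and compare the products. LdtAb loss removes 3-3 cross-links and tripeptide stems, whereas ElsL loss increases both while lowering total cross-linking. She should then label cells with a fluorescent D-amino acid, since only LdtAb loss removes side-wall signal. These results can identify the transpeptidase but cannot alone prove a carboxypeptidase.

She should investigate failed trimming as the source of sensitivity if the precursor accumulates, and altered cross-linking if it is absent and the wall lacks 3-3 links.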